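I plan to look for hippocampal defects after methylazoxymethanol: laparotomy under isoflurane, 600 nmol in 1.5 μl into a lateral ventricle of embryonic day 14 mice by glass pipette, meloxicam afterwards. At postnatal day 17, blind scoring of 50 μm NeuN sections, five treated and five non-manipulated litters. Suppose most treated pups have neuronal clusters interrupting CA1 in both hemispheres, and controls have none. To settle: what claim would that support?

Treated litters differ from controls in anaesthesia, laparotomy, puncture, injected fluid and meloxicam as well as methylazoxymethanol, so the question is whether those steps could produce this particular lesion.

A pipette can leave a scar or a focal cortical ectopia, but such damage follows the track on the injected side. Injecting 1.5 μl can distend the embryonic ventricles, and surgery can reduce growth or survival. These effects would matter if the endpoint were brain weight, cortical thickness or ventricular size. To explain the stated result, however, they would have to displace CA1 neurons in both hemispheres of most pups. That is unlikely, since similar injections are routine at this age and ordinarily leave hippocampal layering intact.

The drug offers a much better explanation. It can spread through the connected ventricles, it damages dividing progenitors while CA1 neurons are being generated, and clusters interrupting CA1 are a characteristic result of prenatal exposure in rats.

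Provided the affected pups are spread across the treated litters, the result would support the claim that intraventricular methylazoxymethanol at embryonic day 14 produces bilateral CA1 neuronal heterotopia in mice by postnatal day 17. Strictly, the comparison tests the whole procedure, and vehicle-injected litters would formalise the attribution, but the drug is by far the likeliest cause. NeuN staining alone would not establish where the neurons originated, how they became misplaced or whether they cause seizures.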